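A molecule whose recognition site is covered looks rarer than it is. Vaccine researchers see this when an abundant HIV envelope protein barely stains, because a sugar chain overhangs the patch that their antibody binds. Antibodies to other patches show that it is there. In any binding assay, signal depends on access as well as amount.

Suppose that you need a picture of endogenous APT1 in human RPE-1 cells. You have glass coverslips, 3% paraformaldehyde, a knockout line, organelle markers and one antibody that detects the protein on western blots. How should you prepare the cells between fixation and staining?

Again, a single obstructed site could make the whole protein seem absent.

| Part | Envelope protein | APT1 |
|---|---|---|
| Obstacle | Sugar chain | Probably fixed folds or neighbours |
| False reading | Poor expression | Nothing to image |
| Way round | Another antibody | Denature, as you have only one |

Routine permeabilization can leave endogenous APT1 invisible, whereas denaturation can show it mainly in mitochondria. Don't aim for Golgi and plasma membrane staining, which seems to be an effect of fluorescent fusions.

Quench the fixative, then soak for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0. Heat at 95°C for five minutes, cool, wash three times and block overnight. Success varies among labs, so run 0.1% Triton alongside, and trust only a signal that the knockout lacks.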